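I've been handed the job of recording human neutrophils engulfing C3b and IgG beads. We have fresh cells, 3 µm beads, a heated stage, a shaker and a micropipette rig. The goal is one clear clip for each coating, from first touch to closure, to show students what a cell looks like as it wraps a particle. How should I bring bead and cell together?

Pipette delivery is the natural choice, though it may make the cell's task easier, and easy tasks conceal weakness. Detergent strips the nuclear lining normally from some partly defective worm mutants, possibly because slight loosening suffices. Similarly, pipettes can make C3b look as effective as IgG, although bound C3b beads are internalized less often in suspension.

To mislead me, though, that effect needs a claim about frequency, and I only need one example of each. If firm contact coaxes a hesitant cell, I get my clip sooner. I'll hold a neutrophil in one pipette, present the bead with the other, focus on the contact and record until the cup closes.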